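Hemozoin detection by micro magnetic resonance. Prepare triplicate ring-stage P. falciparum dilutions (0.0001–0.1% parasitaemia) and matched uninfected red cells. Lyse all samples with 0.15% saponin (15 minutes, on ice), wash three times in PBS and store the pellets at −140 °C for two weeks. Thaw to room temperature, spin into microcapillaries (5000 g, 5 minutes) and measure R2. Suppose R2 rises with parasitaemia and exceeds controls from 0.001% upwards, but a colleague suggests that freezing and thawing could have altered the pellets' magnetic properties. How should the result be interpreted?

Let's start with what generates the signal. Hemozoin crystals contain paramagnetic ferric iron, which creates local field variations and speeds the transverse relaxation of nearby water protons. That property comes from the iron in a very stable crystal and does not require a living parasite. Cooling changes its susceptibility while it is cold, but this reverses on warming, and we measure at room temperature. At −140 °C, chemical change over two weeks should be negligible.

Could thawing create a signal some other way? It can rupture membranes, alter pellet packing and oxidise residual haemoglobin to paramagnetic methaemoglobin. However, we removed most of the haemoglobin by saponin lysis and three washes before freezing, and the uninfected controls went through the same steps. Even at the highest parasitaemia, 99.9% of the starting cells were uninfected, so the bulk material is nearly identical in every tube. A general freezing effect would move the whole baseline. To produce our result, it would have to grow with parasite number, and then we would still be detecting something derived from parasites.

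That leaves the possibility that freezing changes how the crystals cluster or how closely water approaches them. This could alter the R2 gained per parasite, and perhaps move a borderline dilution across the threshold. It would matter if we applied this calibration to fresh samples, but it would not manufacture a dose response above matched controls.

We should therefore read the rise as real detection of parasite material, most plausibly hemozoin, with 0.001% the lowest tested parasitaemia distinguishable from controls under this protocol. That corresponds to roughly 50 parasites per microlitre of blood. Freezing and thawing do not undermine the conclusion, and we would need a paired fresh and frozen comparison only to claim the same R2 values or threshold for fresh pellets.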